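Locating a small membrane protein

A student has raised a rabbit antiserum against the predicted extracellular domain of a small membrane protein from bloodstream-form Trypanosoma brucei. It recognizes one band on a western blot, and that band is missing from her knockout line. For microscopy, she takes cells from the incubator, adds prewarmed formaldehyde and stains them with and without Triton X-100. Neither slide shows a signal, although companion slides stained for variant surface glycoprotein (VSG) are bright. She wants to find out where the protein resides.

She should chill and wash fresh cells, then fix them at 0°C. At 37°C, formaldehyde appears to cross-link mobile VSG molecules into a barrier over shorter proteins, whereas cold fixation seems to preserve gaps that admit antibodies. Triton cannot undo the damage, because it removes lipids and leaves cross-linked protein standing. Bright VSG offers no reassurance, since the coat stains at either temperature.

The essential requirement is that the cells are cold before they meet the fixative. Room temperature may also weaken staining.

1. Cool the centrifuge to 4°C. Place 6% paraformaldehyde on ice, along with PBS at pH 7.5 containing 10 mM glucose and 40 mM sucrose. Without glucose, the cells can shed VSG.
2. Dilute the warm culture immediately with five volumes of the ice-cold buffer.
3. Pellet at 4°C, discard the supernatant and wash once in cold buffer to remove serum.
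4. Resuspend gently in ice-cold buffer, add an equal volume of cold fixative to give 3%, and hold at 0°C for 10 minutes.
5. Wash twice, preferably cold, and settle the cells on poly-lysine.
6. Block for an hour in 5% BSA with 0.1 M methylamine, then stain. Both can be done at room temperature.

The evidence for this effect is qualitative and limited to two proteins, and the mechanism is inferred. She should therefore compare 0°C and 37°C fixation, each with and without 0.1% Triton, at identical imaging settings. Signal in every condition suggests an exposed epitope, like VSG. Signal requiring detergent suggests an internal one, like tubulin. Signal requiring cold fixation but no detergent suggests an external epitope under the coat, like the invariant surface glycoprotein ISG-70. She should run all three controls and her knockout alongside.

Finally, a fluorescent fusion can reveal whether chilling moves the protein, and any claim of surface exposure needs confirmation by non-penetrating labelling.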